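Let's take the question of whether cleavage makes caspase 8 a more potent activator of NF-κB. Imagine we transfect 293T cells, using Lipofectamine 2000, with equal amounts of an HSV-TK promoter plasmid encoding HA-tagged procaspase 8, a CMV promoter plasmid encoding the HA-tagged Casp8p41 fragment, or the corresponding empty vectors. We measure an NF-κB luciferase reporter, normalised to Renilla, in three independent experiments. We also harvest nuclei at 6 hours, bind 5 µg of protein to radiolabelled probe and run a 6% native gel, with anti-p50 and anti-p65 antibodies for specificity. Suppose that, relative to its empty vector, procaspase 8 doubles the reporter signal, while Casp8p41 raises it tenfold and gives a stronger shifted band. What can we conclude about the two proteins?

The two constructs differ in promoter as well as in protein. CMV is very strong in 293T cells, whereas HSV-TK is weak, so equal DNA could easily give, as a rough estimate, tenfold or more Casp8p41 than procaspase 8. The matched empty vectors correct for each backbone's effect on the reporter, and Renilla corrects for transfection, but neither corrects for how much test protein is made.

That imbalance is large enough to matter. Your responses differ fivefold, or ninefold after subtracting baseline, and caspase 8 signals to NF-κB through death effector domain assemblies whose formation depends on concentration. The fragment might be less stable, offsetting some of the promoter advantage, but you cannot assume that it does. The gel shift offers no independent check on potency, because loading 5 µg equalises total nuclear protein, and more activator would also give a stronger band. Supershifts would only establish that the complex contains p50 and p65.

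You can conclude that both constructs activate the reporter, and that the CMV Casp8p41 construct produces more NF-κB activity under these conditions. You cannot conclude that cleavage makes the protein more potent, since unequal expression could explain the whole difference. Put both coding sequences in the same vector, titrate the DNA with the total held constant, and compare reporter activity at matched protein levels on an anti-HA blot. That blot should also show whether procaspase 8 remains intact, as overexpression can trigger its own processing.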